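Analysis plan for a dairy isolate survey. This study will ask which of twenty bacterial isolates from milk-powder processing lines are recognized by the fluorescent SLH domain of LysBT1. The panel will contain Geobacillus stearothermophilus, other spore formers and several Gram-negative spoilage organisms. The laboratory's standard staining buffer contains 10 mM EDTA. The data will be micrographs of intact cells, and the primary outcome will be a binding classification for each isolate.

A classification based on the standard buffer alone could list binders as negatives. G. stearothermophilus and E. coli BL21(DE3) both label with this probe when untreated, and neither labels in 10 mM EDTA.

The unit of analysis will therefore be two portions of one washed, exponential-phase culture, stained with and without 10 mM EDTA. Each will receive 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for one hour at 37°C, followed by two washes and imaging at a common exposure. Valid runs require a labeled native host and a dark tag-only control. Binding will be classed as EDTA-sensitive, treatment-dependent, present in both conditions or undetectable.

The cause of the loss is unsettled. EDTA disrupts outer membranes and many S-layers, so it may strip away the ligand. Alternatively, it may withdraw divalent cations that hold the probe on, possibly nonspecifically. Our comparison cannot distinguish these explanations, and the design is the same under either. No isolate will be classified until its untreated portion has been scored.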